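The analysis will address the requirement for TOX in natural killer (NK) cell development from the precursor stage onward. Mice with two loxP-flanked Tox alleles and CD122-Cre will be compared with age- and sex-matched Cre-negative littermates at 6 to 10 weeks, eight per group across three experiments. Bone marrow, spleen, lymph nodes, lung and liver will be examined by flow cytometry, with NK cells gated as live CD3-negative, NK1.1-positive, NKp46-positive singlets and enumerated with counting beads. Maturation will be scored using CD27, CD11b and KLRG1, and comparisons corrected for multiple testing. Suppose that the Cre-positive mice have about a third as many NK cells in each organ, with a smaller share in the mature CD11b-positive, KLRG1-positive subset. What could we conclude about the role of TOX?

CD122 appears around the NK precursor stage, so this deletion tests TOX from about that point onward. Bead counts establish a real numerical deficit, rather than a shift in percentages.

The gate suits spleen, where nearly all CD3-negative, NK1.1-positive, NKp46-positive cells are conventional NK cells. In liver, roughly a third to a half can be type 1 innate lymphoid cells, which are mostly low in CD11b and KLRG1. Their presence could distort both the hepatic count and its maturation profile, so CD49a and CD49b should be added there. They are far too scarce in spleen and lung to explain a two-thirds loss.

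CD122-Cre also acts in other cells, including memory-like CD8 T cells and NKT cells, which could influence NK cells indirectly. To explain this result, those changes would have to suppress NK numbers and maturation throughout the body, including the marrow. However, NK cells develop well without any T cells, and losing competitors for IL-15 would tend to favour them. A large expansion of competitors or systemic inflammation would be needed, and nothing described suggests either. Mixed marrow chimeras would formally test this.

Cre-negative littermates also leave the driver itself uncontrolled. This would matter most if it disrupted one copy of the CD122 gene, which supports IL-15 signalling. Even then, a modest effect is more likely than a threefold loss, and Cre-positive mice with wild-type Tox would settle it.

The result would support the conclusion that TOX is needed from the precursor stage onward for normal NK cell numbers and full maturation, most likely acting within the NK lineage. It would not distinguish impaired differentiation from reduced proliferation or survival, and the remaining cells could reflect either partial independence from TOX or incomplete deletion.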